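A tube of "reporter-negative" fibroblasts from a freshly injured mouse heart can be full of activated cells. Their fluorescence probably hasn't caught up with their activation protein. Days later the reporter is reliable, which says nothing for the early tube.

My other reading concerns mouse cortex. Small tracer injections skip the oldest neurons projecting to lower brain regions, and classing every unlabelled cell as the other type can invert their birth order. Both tools are credited with cells they haven't reached.

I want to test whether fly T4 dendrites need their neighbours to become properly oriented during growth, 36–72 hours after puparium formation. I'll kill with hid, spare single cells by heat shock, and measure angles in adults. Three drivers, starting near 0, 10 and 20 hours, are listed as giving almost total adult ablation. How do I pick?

Those listings concern the wrong age, and a population only partly removed can still do its work. Undeparted neighbours would be my dark fibroblasts or untraced neurons: present, but booked as absent. If they guide the survivors, I might wrongly call orientation self-directed.

Hid can need days, with half the membrane signal persisting over 50 hours after onset, so similar adult losses can't rank these drivers. I'll coexpress membrane GFP with each and image at 36, 54 and 72 hours. Dividing GFP by a neuropil counterstain, then comparing with controls of the same age, will give loss at each stage. The driver leaving least throughout growth, with layers and inputs intact, gets the job.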